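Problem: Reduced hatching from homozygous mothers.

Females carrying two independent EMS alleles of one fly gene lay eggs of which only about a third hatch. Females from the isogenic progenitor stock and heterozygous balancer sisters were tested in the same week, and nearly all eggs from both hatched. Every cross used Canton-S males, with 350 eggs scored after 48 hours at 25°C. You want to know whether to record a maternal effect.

Record it as a partial maternal effect. Hatch counts become ambiguous when the inbred progenitor is itself subfertile, because its losses can hide a different failure in the mutant, while balancer sisters mask recessive background defects and inflate the deficit. Here the progenitor and the sisters both hatch well, so either baseline gives the same answer. Calculate each hatch rate as one minus the fraction unhatched, and report the mutant's deficit with a confidence interval alongside both controls. You do not need to stage embryos to reach this conclusion.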